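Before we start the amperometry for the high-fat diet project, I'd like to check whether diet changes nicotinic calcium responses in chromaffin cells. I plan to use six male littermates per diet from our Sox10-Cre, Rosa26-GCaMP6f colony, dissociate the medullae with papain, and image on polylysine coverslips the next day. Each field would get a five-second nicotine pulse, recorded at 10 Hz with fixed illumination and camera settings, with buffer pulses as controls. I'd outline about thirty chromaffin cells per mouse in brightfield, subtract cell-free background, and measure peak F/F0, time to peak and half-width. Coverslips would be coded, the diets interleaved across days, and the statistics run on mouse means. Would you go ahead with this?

Sox10-Cre may look like a glial driver for this purpose, but chromaffin cells descend from Sox10-expressing precursors, and the Rosa26 reporter stays on after recombination. Sustentacular cells will be labelled too, though outlining rounded chromaffin cells in brightfield should exclude most of them without selecting for strong responders. Cortical contaminants should be dark.

Papain and overnight culture could weaken receptor responses or let a diet effect fade. Both groups get the same treatment, however, and if your amperometry uses this preparation, whatever persists overnight is what you need to know about. Buffer pulses cover flow artefacts, while coding, interleaving and mouse means deal with bias and pseudoreplication. Six mice per diet will probably reveal only a fairly large effect.

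The concern I can't dismiss is the indicator's range. GCaMP6f was optimized for brief neuronal transients, and its response flattens as calcium approaches one micromolar. Five seconds of nicotine can produce sustained depolarization and calcium entry that take a chromaffin cell into that range. Sampling at 10 Hz is ample, but two different calcium peaks could give nearly the same F/F0, with time to peak and half-width distorted as well. The traces would look clean, and you could wrongly conclude that diet does nothing. I'm unsure whether your dose will get there, since that depends on concentration and delivery.

I would go ahead, ending the first day's recordings with ionomycin in high calcium to find each cell's maximum fluorescence, at camera settings that don't clip. If nicotine peaks stay below roughly 70% of that maximum, continue exactly as planned. If they crowd the ceiling, lower the nicotine concentration on spare coverslips that day and keep that dose for all twelve mice.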